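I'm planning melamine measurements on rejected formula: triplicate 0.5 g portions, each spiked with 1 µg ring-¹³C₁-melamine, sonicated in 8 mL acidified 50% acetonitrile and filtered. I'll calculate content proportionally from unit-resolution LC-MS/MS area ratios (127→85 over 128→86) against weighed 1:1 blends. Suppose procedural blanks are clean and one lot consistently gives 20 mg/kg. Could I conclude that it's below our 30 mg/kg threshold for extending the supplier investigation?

I'll follow the melamine through the procedure. In the acidified solvent it dissolves and mixes with the spike, and from then on both forms experience the same filtration losses, retention and ion suppression. Incomplete extraction before they mix could bias the result, but sonication in this solvent should leave little behind.

Their paths differ in the mass spectrometer. Protonated melamine loses cyanamide to give a fragment with two carbons and four nitrogens. Some native molecules already carry a natural ¹³C or ¹⁵N in that fragment, so they pass through 128→86 and are counted as standard. I estimate this at roughly 2 × 1.1% plus 4 × 0.37%, or 3.7% of the native 127→85 signal. Meanwhile, the real standard loses its single labelled carbon in one fragmentation out of three, so only about two thirds of it appears at 86.

Would the 1:1 blend correct for this? It does at 1:1, but a reading of 20 mg/kg means an apparent 10 µg against 1 µg of spike, where native melamine supplies much of the standard's channel. If x is the true ratio of analyte to spike, the area ratio is about x/(0.667 + 0.037x), and the blend gives 1.42. My calculated ratio is therefore about 0.704x/(0.667 + 0.037x). Setting that to 10 gives x near 20, or 20 µg in 0.5 g. Clean blanks and agreeing triplicates would reveal nothing, since the interference comes reproducibly from the analyte itself.

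So I couldn't conclude that the lot is below the threshold. It probably contains roughly 40 mg/kg, and a lot at exactly 30 would read only about 17. I'd provisionally extend the investigation and remeasure fresh portions with about 15–20 µg of spike, or preferably with ¹³C₃,¹⁵N₃-melamine, using calibration blends that bracket the sample. Diluting the existing extract would leave the ratio, and the error, unchanged.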